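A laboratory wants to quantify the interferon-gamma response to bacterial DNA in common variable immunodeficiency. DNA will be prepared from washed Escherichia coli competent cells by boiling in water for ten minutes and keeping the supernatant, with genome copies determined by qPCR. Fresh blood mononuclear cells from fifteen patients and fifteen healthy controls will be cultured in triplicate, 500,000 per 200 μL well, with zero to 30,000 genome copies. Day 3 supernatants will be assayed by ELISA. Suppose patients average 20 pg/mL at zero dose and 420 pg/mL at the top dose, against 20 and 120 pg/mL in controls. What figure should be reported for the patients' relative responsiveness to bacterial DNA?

Subtracting baseline gives you 400 pg/mL in patients and 100 pg/mL in controls, a fourfold difference. The difficulty is what the cells are responding to. Boiling E. coli releases lipopolysaccharide, lipoproteins and other components along with DNA. Washing beforehand doesn't remove these, and endotoxin survives boiling. Your qPCR counts genomes, but everything else rises with the dose too.

At about 5 fg per genome, your top dose is roughly 0.15 ng of DNA per well, or under 1 ng/mL. Stimulating TLR9 with naked bacterial DNA usually takes around a thousand times more. The same bacteria could supply endotoxin at roughly 0.1 to 1 ng/mL, enough to activate monocytes and drive interferon-gamma through IL-12 and IL-18. The other bacterial components are therefore much the likelier stimulus.

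I wouldn't report any figure for responsiveness to bacterial DNA. You can report a fourfold greater baseline-subtracted interferon-gamma response to boiled E. coli extract at 30,000 genome equivalents. To test DNA itself, use purified, endotoxin-free DNA at microgram-per-millilitre concentrations with a DNase-treated control. I expect DNase treatment of your present extract would leave its activity largely intact.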